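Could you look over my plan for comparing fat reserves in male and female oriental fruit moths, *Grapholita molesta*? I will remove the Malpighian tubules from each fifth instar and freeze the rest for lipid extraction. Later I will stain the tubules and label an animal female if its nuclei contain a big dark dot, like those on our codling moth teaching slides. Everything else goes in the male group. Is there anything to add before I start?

Record testes or ovaries before you freeze each larva, and assign your groups from that. The dot is W chromatin, which does not always enlarge with the nucleus. It stays big in codling moth, but in *G. molesta* it is clear in third instars, relatively small in fifth instars and fragmented in adults. Demanding a big dot could put females in your male group and blur a real lipid difference.

If you would like to rely on slides later, test them first:

1. Take fifth instars sexed by their gonads, fix the tubules briefly in Carnoy fixative, and stain with 1.5% lactic acetic orcein.
2. Hide the labels and examine many nuclei from each animal.
3. Accept any consistent body as female, however small.
4. Treat negatives as male only if the known females reliably scored positive. Otherwise, leave them undetermined.

Descriptions of this pattern are qualitative and come from a single stock, so I cannot say how many females you would miss. Your own fifth-instar controls will tell you, whereas codling moth slides cannot.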